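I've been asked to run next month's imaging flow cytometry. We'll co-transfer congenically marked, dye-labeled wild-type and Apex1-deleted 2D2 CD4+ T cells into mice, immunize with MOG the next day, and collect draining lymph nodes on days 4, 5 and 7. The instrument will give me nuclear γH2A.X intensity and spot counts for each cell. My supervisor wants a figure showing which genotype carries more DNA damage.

I should build the damage figure on a direct count of abasic sites. On day 4, I'll sort each genotype into cells that have divided zero times, once or twice, and more than twice. I'll extract their DNA, label it with an aldehyde-reactive probe, and read the lesions against standards. A spare aliquot gets annexin V and cleaved caspase-3 staining.

Ranking the images by brightness could give me the answer backward. Healthy proliferating CD4+ cells already stain strongly for γH2A.X. In lymph nodes, cells without Apex1 stain more weakly, even though the dividing ones accumulate up to a few thousand abasic sites per million base pairs. Sharper pictures of the same mark won't turn it into a lesion count.

Not every lab sees that direction, so I'll check ours on days 5 and 7, comparing live cells within each host, overall and matched for division and DNA content. Naive and activated wild-type cells will set the staining range. The images will be captioned as H2A.X phosphorylation, and the probe results will say which genotype is more damaged.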